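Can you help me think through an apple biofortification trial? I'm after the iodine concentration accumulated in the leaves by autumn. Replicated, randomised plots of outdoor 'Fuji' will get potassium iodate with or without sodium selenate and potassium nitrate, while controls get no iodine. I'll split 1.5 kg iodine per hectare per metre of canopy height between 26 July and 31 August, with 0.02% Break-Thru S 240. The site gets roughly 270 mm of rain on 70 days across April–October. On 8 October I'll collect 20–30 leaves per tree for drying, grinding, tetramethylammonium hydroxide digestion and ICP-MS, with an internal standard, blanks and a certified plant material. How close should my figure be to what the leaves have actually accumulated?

I start with what the ICP-MS sees, which is all the iodine-127 in the extract, whether it came from inside cells, the cuticle or dried spray. No washing step is listed, so I wonder whether loose residue could pass for accumulation.

If the leaves took up nothing, what would remain on 8 October? The last spray is 38 days earlier, and the seasonal average suggests roughly 50 mm of rain over a dozen wet days in that interval, plus dew. Potassium iodate is water-soluble, and Break-Thru is a spreader that aids wetting and entry without forming a rainproof coating. Repeated wetting should remove most free salt or give it further chances to penetrate. I would expect only a small remnant on sheltered surfaces.

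For scale, a 2.5 m canopy receives about 3.75 kg of iodine per hectare. If just a tenth enters roughly two tonnes of dry foliage, that gives nearly 200 mg/kg. Inflating this by half would require almost 100 mg/kg of soluble salt to stay loose through five weeks of weather. That seems unlikely outdoors, though it would be plausible just after spraying.

Could anything else create or hide the signal? Selenate and nitrate give no meaningful interference at mass 127, and native iodine, roughly 1 mg/kg or less, is tiny by comparison. Alkaline extraction limits volatilisation and carryover, while your internal standard, blanks and certified material check suppression, contamination and recovery.

I expect your figure to be close to the iodine the leaves have accumulated and retained by autumn, with analytical uncertainty of roughly 10–15% and probably only a small upward contribution from residue. I would proceed as planned and report total leaf iodine per unit dry mass, which includes any bound in the cuticle.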